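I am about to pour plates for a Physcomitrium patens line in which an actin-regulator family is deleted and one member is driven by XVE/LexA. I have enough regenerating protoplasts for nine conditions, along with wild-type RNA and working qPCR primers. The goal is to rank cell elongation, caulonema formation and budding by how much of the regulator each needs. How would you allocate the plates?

The usual choice is a tenfold series read by qPCR, but it can jump over every transition, because developmental states may sit twofold apart and all below 1 nM. Pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM estradiol, and one plate at 1 µM. Lines differ, so check that last plate before concluding that rescue has peaked or failed. Should it improve expression or rescue, fill in from 1 nM upward. Assign thresholds by morphology, as transcripts may be barely detectable at low doses and never reach the wild-type family sum.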